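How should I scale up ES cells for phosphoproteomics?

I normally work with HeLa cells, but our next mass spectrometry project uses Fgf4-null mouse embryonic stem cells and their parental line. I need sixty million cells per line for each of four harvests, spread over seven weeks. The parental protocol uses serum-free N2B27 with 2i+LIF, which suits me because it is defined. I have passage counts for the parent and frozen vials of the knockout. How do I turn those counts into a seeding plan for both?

Use those counts for the parent only, and expand the knockout with serum. Over weeks in serum-free 2i+LIF, Fgf4-null cells can lose much of their proliferation rate. You might expect FGF4 to be irrelevant with a MEK inhibitor present, but the slowdown can happen anyway, for reasons that are unresolved. A few days of good growth will not tell you whether your later harvests are safe.

1. Thaw the knockout onto fibronectin in 2i+LIF containing 10% fetal bovine serum, and keep the stock there for the whole project. Use 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. This is the step that protects your yield.

2. Freeze spare vials early.

3. Grow the parental cells destined for analysis the same way. They do not need serum, but different serum histories could produce phosphorylation differences that you would attribute to genotype.

4. Count each line at every passage, because the knockout may still lag. Its fold expansion is F = harvested/seeded, and its doubling time over an interval t is t × ln(2)/ln(F). Never dilute beyond 1:F.

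5. Work backward using recent values. For N cells after k passages, plate at least N/F^k. If F happened to be 5, sixty million cells in two passages would need 2.4 million. Allow extra for losses and the continuing stock.

6. Wash the harvest dishes and switch them to serum-free medium at least one day before treatment or lysis. Serum supplies signals that could hide the ones you want to measure. Keep this interval identical across samples.

7. Graph cumulative doublings for all seven weeks, adding log2(F) at each passage. If the knockout falters, test sister cultures with and without serum, preferably in independent clones.

The evidence is one laboratory's practical experience with a single parental background, so your own graph must establish the size and timing of any slowdown.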